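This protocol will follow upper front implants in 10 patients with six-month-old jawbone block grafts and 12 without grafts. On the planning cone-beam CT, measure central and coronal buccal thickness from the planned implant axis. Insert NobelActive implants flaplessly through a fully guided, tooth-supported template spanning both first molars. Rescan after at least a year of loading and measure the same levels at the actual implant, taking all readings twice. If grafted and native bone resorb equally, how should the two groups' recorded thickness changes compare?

Equal resorption should give similar recorded thickness changes in the two groups, at both the central and coronal levels.

The baseline is measured from the planned implant position and the follow-up from the actual one, so each recorded change includes any placement error. An implant seated 0.3 mm too far buccally would appear to have lost an extra 0.3 mm of bone, and reading the scans twice would not remove that. To create a false group difference, though, implants would have to drift consistently further in one buccal or palatal direction in one group, for example because grafted bone deflected them differently.

There is little room for that here. Both groups receive the same implant system in the same region, through a template braced on teeth from molar to molar that guides both drilling and insertion. At six months, the grafts should also be united with the ridge. Guided placement still leaves errors of roughly half a millimetre to a millimetre, but only the buccopalatal component counts directly, and any tendency shared by both groups cancels in the comparison. What remains should mostly be scatter between patients, with any systematic difference small beside it.

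The straightforward expectation therefore holds. The groups should show about the same mean thickness change, although with 10 and 12 patients their means could differ by a few tenths of a millimetre through chance alone.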